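Dear student,

Wheat seedlings chilled for weeks at 4 °C and then grown under glass can succumb to bunt, a fungus that the same lines resist outdoors. The long cold is probably responsible. More generally, what an organism withstands under natural rearing may overwhelm it under artificial rearing. That brings me to your plan.

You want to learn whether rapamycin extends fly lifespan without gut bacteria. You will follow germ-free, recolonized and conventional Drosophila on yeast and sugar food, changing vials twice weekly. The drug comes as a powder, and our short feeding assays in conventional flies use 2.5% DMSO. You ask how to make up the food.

Think of your germ-free flies as the indoor wheat, and the solvent as the fungus. The mechanism in flies is unknown, but 2.5% DMSO can kill germ-free adults within days while leaving conventional ones alive. Early deaths could hide any extension and persuade you that rapamycin needs bacteria. No extra control would give you those months back.

Use 0.25% throughout, so that 200 µM food needs an 80 mM stock, fully dissolved before filtering. That level is workable for weeks but isn't proven harmless, so pilot it in germ-free flies on your diet, ideally for the full duration, scoring the sexes separately. Then give all three groups both vehicle and solvent-free vials, as even recolonized flies may tolerate it poorly.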